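In sparse, serum-free, one-day cultures of dissociated embryonic chick sensory ganglia, axons grow as long on bare glass as on glass coated with the adhesion protein ALCAM. Non-neuronal attachment also barely changes across coatings of 1–50 µg/mL. Yet on a nonstick background, tethered ALCAM supports axon growth, and non-neuronal attachment follows its density. Ordinary coating can therefore make an active protein look inactive.

Background adhesion probably hides the effect, possibly through proteins the cells shed. Alternatively, even the lowest coating may already saturate non-neuronal attachment.

Results differ between labs, so check this in your own cultures. Plate cells on two blanks: bare glass and your underlayer alone (such as polylysine). Include laminin as a positive control, and a coating series of your protein extending well below 1 µg/mL. Score each readout at your usual endpoint.

- If the protein differs clearly from its underlayer and follows dose, keep ordinary coating for that readout.
- If blanks stay empty and only laminin works, check the protein's binding and activity.
- If blanks match or beat your protein and dose makes little difference, confirm that the protein bound. Then retest on a nonstick background as follows.

1. Obtain glass bearing hexagonal arrays of 5 nm gold dots spaced 29, 54, 70, 86 and 137 nm apart. Electron microscopy can verify each batch's layout.
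2. Block the glass between dots with polyethylene glycol (PEG).
3. Attach a thiol-nitrilotriacetic acid linker to the gold and load it with nickel.
4. Add the protein's His-tagged extracellular domain at 1 µg/mL in phosphate-buffered saline overnight at 4°C. Wash five times for 15 minutes each, then plate.
5. Confirm that PEG-only glass stays cell-free, and include linker-only dots to test whether growth requires the protein.

PEG eliminates background attachment. With ALCAM, non-neuronal attachment halves between 29 and 86 nm and nearly vanishes at 137 nm. Axons grow at 29–86 nm, but their length neither follows density nor exceeds that on bare glass. Whether every component of this recipe is necessary isn't established. Without nanopatterns, first try another blocked surface, checking that its protein-free control stays empty throughout culture.

Ordinary coating remains right for simply holding cells for staining. In these chick cultures, it also reveals laminin's strong effect on axon length, ALCAM's dose-dependent effect on neuronal attachment, and ALCAM's modest suppression of branching.

For other modestly active proteins, other primary cells, plastic, or denser, longer or serum-containing cultures, run the check before calling a protein inactive.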